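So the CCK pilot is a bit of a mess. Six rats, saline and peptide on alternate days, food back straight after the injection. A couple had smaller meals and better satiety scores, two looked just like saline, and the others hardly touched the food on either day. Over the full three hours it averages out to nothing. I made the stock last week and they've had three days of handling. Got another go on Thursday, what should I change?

The biggest change is to measure the first 30 minutes. CCK acts briefly and rats make up the deficit later, so a three-hour total can hide a good response. Check the pilot at 15 and 30 minutes if you have those readings. The two that barely ate on saline also point to low appetite or injection stress, and old stock could explain the nonresponders.

For Thursday, I'd do the following:

- Rehearse daily until then, with a saline injection and food at the test time. Three days of handling may not have been enough.
- Get a reliable baseline meal. Remove food for four to six hours before lights off and return it at dark onset, within your protocol's limits. Avoid a long fast, which can blunt the response.
- Make fresh peptide, and confirm that it is sulfated CCK-8, as the unsulfated form is far weaker. Use low-binding tubes, freeze single-use aliquots and dilute on the day. Adding 0.1% BSA to both peptide and vehicle limits sticking.
- Give about 4 µg/kg intraperitoneally at 1 ml/kg and return food within five minutes, staggering rats to keep the timing equal. An occasional injection ends up in the gut or fat, so one failure doesn't make a rat a nonresponder.
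- Give three rats CCK and three saline, then swap at the next session. Record intake at 15, 30 and 60 minutes, allowing for spillage. Make 30-minute intake the main outcome, since satiety scores based on one or two meals are noisy.

Decide beforehand what counts as an adequate baseline, say 2 g in 30 minutes during rehearsal. If several rats still fall short, postpone and train them on a palatable liquid diet until intake is steady. If they eat well on saline but ignore fresh CCK, try 8 µg/kg, then a new vial. Going much higher risks suppressing intake through malaise.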